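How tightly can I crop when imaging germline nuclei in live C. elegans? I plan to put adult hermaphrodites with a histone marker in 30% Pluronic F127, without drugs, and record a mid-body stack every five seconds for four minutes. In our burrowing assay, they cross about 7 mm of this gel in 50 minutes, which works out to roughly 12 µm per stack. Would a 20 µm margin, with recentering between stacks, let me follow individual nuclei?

Your speed comes from depth divided by crossing time, which ignores turns and reversals and can underestimate crawling tenfold. Expect nearer 120 µm per stack, plus rolling. Even light compression on 40 µm spacers leaves roughly 24 µm, exceeding your margin.

To reach 1–2 µm, flatten the worms to half their thickness or just under, so that the glass grips them. Aim for 1 − (bead diameter / worm diameter) of about 0.5–0.6, which means 30 µm polystyrene beads for adults 60–80 µm wide.

Stir the beads into cold 30% w/v F127. Ring a 10 µL buffer drop containing the worms with it, coat a coverslip, and press that evenly onto a single layer of beads within two minutes. Let it gel at room temperature. Your recording fits within the ten minutes that adults handle well, and buffer releases them afterward.

Reports from different labs are mixed, so choose your crop only after following a landmark in several worms at your stack interval. Nuclei may still need a few microns of registration.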